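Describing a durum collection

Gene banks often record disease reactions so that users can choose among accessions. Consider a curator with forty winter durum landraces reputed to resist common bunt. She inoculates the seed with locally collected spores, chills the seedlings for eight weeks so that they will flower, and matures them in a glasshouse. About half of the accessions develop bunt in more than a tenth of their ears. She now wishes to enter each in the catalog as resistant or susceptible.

Base the catalog entry on field trials, and list any failure seen only in the glasshouse as unconfirmed. The proportion of diseased ears reflects the environment as well as the plant and fungus. In bread wheat, a long spell of unbroken cold followed by indoor growth can carry a substantial share of field-resistant lines beyond the 10% limit. An accession labeled susceptible on that basis may never be requested again.

Treat each 100 g of seed with about 0.75 g of local spores, and include known susceptible and resistant varieties. Plant outside in autumn, once the soil has cooled to 5–10 °C. Allow roughly 140 plants per plot and two or more randomized blocks, and run the trial for two seasons.

At maturity, divide the number of ears with any bunted spikelet by the total number of ears and multiply by 100. A low score means little if the susceptible variety falls short of about 50%. Enter an accession as susceptible when it repeatedly exceeds 10%, and as resistant when it remains at or under that figure. Name the inoculum, since the result does not extend to dwarf bunt or to other regions.

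Settle close or inconsistent cases with another outdoor sowing. A spore mixture may contain rare virulent races, but extra disease in a glasshouse retest does not prove their presence. Accessions that fail indoors yet pass outdoors keep their resistant rating, with a note that the resistance may be sensitive to environment and is best combined with other sources. Those unable to survive the winter stay unclassified.

The evidence for this effect is slender, cold has not been isolated as its cause, and durum may respond differently. The curator can check by growing every accession in both settings with one spore batch and comparing individual ratings. Well-behaved controls and similar rankings are insufficient, and a uniform correction fails because resistances shift unequally. Meanwhile, the glasshouse serves for rough ranking and for spotting strong resistance.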